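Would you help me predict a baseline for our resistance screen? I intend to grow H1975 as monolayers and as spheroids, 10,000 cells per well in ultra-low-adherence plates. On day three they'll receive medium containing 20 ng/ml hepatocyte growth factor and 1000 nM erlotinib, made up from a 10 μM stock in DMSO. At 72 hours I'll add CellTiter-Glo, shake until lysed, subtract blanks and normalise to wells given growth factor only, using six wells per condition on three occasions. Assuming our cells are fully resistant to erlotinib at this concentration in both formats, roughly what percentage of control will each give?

Fully resistant cells should read near 100% of control if erlotinib is the only meaningful difference between the wells. Here, however, 1000 nM is 1 μM, so a 10 μM stock is diluted only tenfold. The treated wells will contain 10% DMSO, while the wells given growth factor alone contain none.

That difference is large enough to dominate the result. Cultured cells generally tolerate about 0.1 to 0.5% DMSO, whereas 10% for 72 hours stops proliferation, disrupts membranes and mitochondria, and kills most cells. Erlotinib resistance offers no protection against this. Meanwhile, the controls keep growing, which lowers the ratio further. Blank subtraction cannot correct a real loss of cellular ATP. Adding 10% DMSO to the controls would match the solvent, but would only compare two dying populations.

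The formats could also differ in lysis efficiency and ATP per cell. These differences should largely cancel when each is thoroughly lysed and normalised to its own control. Damaged spheroids may lyse more readily than healthy ones, but that bias would be small beside the solvent toxicity. Spheroids will provide little physical shelter because DMSO penetrates them readily, although slower growth of their controls may leave their percentage somewhat higher.

As written, both formats will look highly sensitive. Rough estimates are 0 to 10% of control for monolayers and 0 to 25% for spheroids, with the loss caused by DMSO. To obtain a useful baseline, check whether the stock is really 10 μM. If so, prepare a 10 mM stock and dilute it 1:10,000 overall, giving 0.01% DMSO, and add the same solvent concentration to the growth factor controls. Fully resistant cells should then give approximately 100% in both formats.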